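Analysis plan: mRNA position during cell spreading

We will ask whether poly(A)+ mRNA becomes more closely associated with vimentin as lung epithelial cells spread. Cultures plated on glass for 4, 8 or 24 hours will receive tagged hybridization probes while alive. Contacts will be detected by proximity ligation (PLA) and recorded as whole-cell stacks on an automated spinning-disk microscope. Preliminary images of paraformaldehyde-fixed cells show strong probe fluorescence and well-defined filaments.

The primary analysis will use cells given 15 minutes of recovery in medium, 10 minutes in methanol and 2 minutes in acetone, with both solvents at −20 °C. Since the probes bind beforehand, fixation can be chosen for vimentin. Using 1% paraformaldehyde, even in cytoskeletal buffer, can undercount contacts while leaving staining unchanged, so the preliminary images cannot validate it.

Support for this choice comes from a narrow range of conditions. Before the time course, we will therefore compare both preparations on the PLA readout, using about 30 cells each, and repeat the comparison. Each will include untagged probes, which should give no more than about 0.2% overlap, and vimentin disruption with 6 mM acrylamide for 4 hours, which should nearly abolish signal. The preparation with the most specific signal, retained probe volume and intact filaments will be used at every time point.

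For each cell, we will report puncta divided by probe volume and the percentage of probe volume overlapping PLA signal. Both will be interpreted as relative measures.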